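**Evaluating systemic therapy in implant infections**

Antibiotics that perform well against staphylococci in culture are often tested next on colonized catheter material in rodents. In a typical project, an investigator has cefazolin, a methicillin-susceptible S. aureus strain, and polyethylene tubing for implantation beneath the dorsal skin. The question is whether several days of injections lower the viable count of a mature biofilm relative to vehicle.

A result obtained with uncut tubes can understate the antibiotic's effect. Subcutaneous tubing is not perfused, and ingrowing tissue and leukocytes occlude it. Luminal bacteria may thus survive through lack of exposure, yet still be recovered at harvest.

The essential precautions are to bisect the tubing longitudinally before inoculation and to implant it with the luminal surface downward against the tissue bed. Prepare uniform pieces 0.5 to 1 cm long. After bisecting, coat them overnight in serum, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Verify the orientation of every treated and control implant before wound closure.

Begin therapy when the untreated burden levels off. Three days is a provisional estimate that applies to immunosuppressed mice and needs local confirmation. Report control minus treated mean log10 CFU, with the animal as the unit. A group harvested before dosing separates killing from growth suppression.

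The advantage of bisection is not well quantified, so pilot both configurations with a reference antibiotic. Findings apply to biofilm in contact with tissue.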